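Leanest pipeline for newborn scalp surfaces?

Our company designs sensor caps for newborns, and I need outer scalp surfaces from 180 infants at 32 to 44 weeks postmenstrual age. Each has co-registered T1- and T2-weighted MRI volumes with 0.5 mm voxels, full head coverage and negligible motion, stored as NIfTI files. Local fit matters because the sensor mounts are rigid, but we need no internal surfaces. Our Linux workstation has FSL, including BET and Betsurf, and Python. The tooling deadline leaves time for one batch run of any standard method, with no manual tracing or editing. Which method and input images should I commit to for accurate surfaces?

Your scans record tissue brightness, whereas the mounts need the position where skin meets air. With 0.5 mm voxels, full coverage and negligible motion, that edge is well sampled, so the main question is whether a method follows it or substitutes assumptions about head shape.

BET with Betsurf is the obvious candidate because it accepts both contrasts and outputs a scalp mesh. However, it starts from a brain surface, searches outward for intensity patterns expected of skull and scalp, and fits a smooth mesh. Newborns have very thin skulls, open fontanelles and different tissue contrast from adults. It could therefore produce a convincing head that is locally misplaced, which rigid mounts would expose. You have no time to repair that and no use for its internal boundaries.

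Direct thresholding needs only tissue to be brighter than air. On T1, subcutaneous fat provides a bright rim close to the skin. On T2, very bright fluid and watery brain can pull an automatic threshold above the scalp signal, so T1 is the safer input. The youngest infants have less fat, but their soft tissue should still stand above background, and a separate threshold for each scan accommodates differences in scaling.

Dark skull and fluid will leave cavities in the mask, but these are harmless once small gaps are closed and the interior is filled. Detached noise disappears when you keep the largest component, and voxel steps need only slight smoothing. Coil shading matters more, since it can move the threshold crossing inward over dim regions without any change in anatomy.

Commit to per-scan Otsu thresholding of the T1 images in Python, with bias-field correction first. Apply minimal closing, fill holes slice by slice, keep the largest component, and run marching cubes in millimetre coordinates with light, non-shrinking smoothing. I am fairly confident this will follow newborn scalps more closely than Betsurf.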